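Anyone weighing single cells would assume that faster mass gain means faster biosynthesis. I've just learned that, early in mitosis, the extra gain can instead come from swelling, possibly through ion uptake. What carries over to other work is that a measurement responding to several things overstates whichever one I name it after.

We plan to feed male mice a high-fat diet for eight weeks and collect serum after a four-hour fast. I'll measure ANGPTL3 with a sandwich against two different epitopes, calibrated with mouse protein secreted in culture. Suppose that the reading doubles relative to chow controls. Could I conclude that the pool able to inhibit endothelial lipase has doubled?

My sandwich is as undiscriminating as that balance. Trimer would be the real growth, and monomer the swelling. Human serum apparently contains mostly full-length monomer, which can't inhibit this lipase, though recombinant standards are mainly active trimer. If mice are similar, which needs checking, I'd overestimate the inhibitor in both groups, and the rise might even be all monomer. I could claim only that total ANGPTL3 doubled.

For the stronger claim, I'll use one mouse-reactive N-terminal monoclonal as both captor and detector, since a lone chain can't bind it twice. I'll validate it on size-fractionated mouse serum, where it should give an early peak that increases with spiked trimer but hardly at all with a verified monomeric mutant. Then I'll measure trimer and total in both diet groups, and see whether the trimer doubles.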